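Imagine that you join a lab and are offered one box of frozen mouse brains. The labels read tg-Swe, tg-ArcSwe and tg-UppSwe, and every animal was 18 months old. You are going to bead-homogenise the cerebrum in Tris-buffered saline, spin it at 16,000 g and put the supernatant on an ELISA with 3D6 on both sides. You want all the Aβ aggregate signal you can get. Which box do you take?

Match the tissue to the fraction going onto your plate. Here that points to tg-UppSwe, which may surprise you, because it has much less total Aβ than the others. Yet in this assay it comes first after 16,000 g and last after 100,000 g. Why? Perhaps we break up diffuse plaques, or perhaps the mutant peptide builds large assemblies elsewhere. That is unresolved, but the order is known. For other tissue or antibodies, compare candidates directly. Today, provided the Uppsala peptide suits your question, take the tg-UppSwe box.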